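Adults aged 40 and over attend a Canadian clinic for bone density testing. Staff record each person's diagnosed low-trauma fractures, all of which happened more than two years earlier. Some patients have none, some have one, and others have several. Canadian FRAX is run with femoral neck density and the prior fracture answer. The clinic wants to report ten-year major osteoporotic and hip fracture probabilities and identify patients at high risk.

The site and number of old fractures still affect future risk, but FRAX accepts only a yes or no.

Question 1: Whose risk will the raw output understate?

Answer: It understates major osteoporotic risk after a clinical vertebral fracture, and both risks after multiple fractures, despite including bone density. Multiple means any two or more distinct, clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet.

Question 2: Three patients each score 19% major risk and 2.5% hip risk. One had a hip fracture, one a clinical vertebral fracture, and one both. What should be reported?

Answer: The first stays unchanged. The second has major risk multiplied by 1.3, giving 24.7%, with hip risk unchanged. The third gets 1.3 once for major risk and 1.7 for hip risk, giving 24.7% and about 4.3%. Thresholds are applied afterwards.

Question 3: How far can these factors be trusted?

Answer: Validation is internal only, mostly in women. They are not established for other countries' models or FRAX without bone density. Check them by comparing predictions with local ten-year incidence, treating death as a competing risk.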